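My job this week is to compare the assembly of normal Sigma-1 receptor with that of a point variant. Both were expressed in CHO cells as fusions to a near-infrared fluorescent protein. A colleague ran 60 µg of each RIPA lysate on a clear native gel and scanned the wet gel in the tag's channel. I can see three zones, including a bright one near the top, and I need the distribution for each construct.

A hasty analysis that discarded the top zone would undercount large species and might erase the difference I am looking for. I would distrust that zone on a heavily loaded native immunoblot of RIPA lysate, where an antibody can produce a high band even in knockout cells. But this image records the tag's own fluorescence in the gel. No antibody was involved, so antibody background cannot explain the signal.

I'll therefore do ordinary lane densitometry. Using an unsaturated scan, I'll place the same three boxes over every lane and subtract the nearby baseline. Each zone's fraction will be its intensity divided by the sum of all three, with the top included. Then I'll compare those fractions between constructs across independent transfections.

I should check that expression is similar, since abundance could influence assembly. My write-up will say that the numbers describe tagged receptor after extraction. Position on this gel cannot tell me the subunit count, or whether a large species existed before the cells were lysed.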